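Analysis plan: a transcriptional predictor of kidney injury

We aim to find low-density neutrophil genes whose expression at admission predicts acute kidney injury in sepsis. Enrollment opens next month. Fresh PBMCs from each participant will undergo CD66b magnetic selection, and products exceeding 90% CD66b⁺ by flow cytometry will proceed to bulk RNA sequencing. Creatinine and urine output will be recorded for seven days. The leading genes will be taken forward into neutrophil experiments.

Cell composition will be established before any gene is ranked. In sepsis, these beads can retain CD66b-low CD14⁺CD15⁻ monocytic cells together with CD66b-high granulocytes. Both satisfy our purity threshold, so an apparent neutrophil predictor could simply reflect monocyte abundance.

Aliquots taken before and after selection will be stained for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. Both populations will be counted on a CD66b versus CD14 plot of live singlets, using fluorescence-minus-one controls and a scatter gate that includes monocytes. Every participant will be measured, since the typical mixture is poorly established.

Each gene's association with kidney injury will be modeled with and without the monocytic fraction as a covariate. Even a small fraction matters, because monocytes generally yield more RNA than mature neutrophils. We will also check whether VCAN and CSF1R rise with that fraction.

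Candidates will advance to neutrophil experiments only after confirmation in sorted CD66b-high CD14⁻ cells. Bulk findings will be attributed to "CD66b⁺ cells enriched from PBMCs," with both percentages given.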